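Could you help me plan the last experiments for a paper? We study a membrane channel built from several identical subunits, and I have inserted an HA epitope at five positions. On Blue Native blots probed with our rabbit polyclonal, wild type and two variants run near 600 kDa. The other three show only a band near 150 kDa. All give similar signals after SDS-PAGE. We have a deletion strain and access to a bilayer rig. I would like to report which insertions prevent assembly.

So far, you can say only that the large complex was not detected in three variants. Even a polyclonal can show a small species clearly and miss the complete channel, because insertions may disrupt dominant epitopes, neighboring subunits may cover others, or the complex may be scarce. Matching SDS signals exclude none of this. Steps 2 and 4 below matter most.

1. Confirm membrane delivery by fractionation and protease accessibility, with a protected protein to show that the membranes are intact. Check that your detergent solubilizes each variant.
2. Run duplicate native blots from the same extracts. Probe one with the polyclonal and one with anti-HA. Include untagged wild type, the deletion strain, and a variant tagged elsewhere that you know works.
3. Titrate both antibodies on native blots and take several exposures. You may need far more antibody than you use after SDS-PAGE.
4. Test function whatever the blots show, since anti-HA can fail too. For each variant, record at least 100 bilayer insertion events across three or more membranes, and look for the wild-type conductance class. Run deletion-strain material as a control for crude fractions. Add a transport or complementation assay, preferably at native expression.
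5. If the results disagree, run a second SDS dimension before probing, or analyze gel slices by mass spectrometry. These are reasonable checks, though unproven for this purpose.

A specific 600 kDa band with either antibody means that some complex forms, but its intensity will not tell you what fraction. Function without that band suggests a masked, scarce, or detergent-sensitive complex, or an active smaller species. Conductance speaks to assembly only if it depends on oligomer size, and fewer normal events leave a partial defect possible.

Report impaired assembly or stability where both antibodies find only smaller forms and function changes to match. Even there, the insertion may act indirectly.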